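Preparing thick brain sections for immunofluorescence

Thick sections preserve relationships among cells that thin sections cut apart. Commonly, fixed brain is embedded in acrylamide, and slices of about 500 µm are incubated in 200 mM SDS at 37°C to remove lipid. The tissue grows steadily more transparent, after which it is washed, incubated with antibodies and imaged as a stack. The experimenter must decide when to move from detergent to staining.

Removing more lipid might seem certain to admit more antibody. In practice, the benefit ends early. Labeling is best after one or two days and already extends less far after three, most likely because the detergent also injures epitopes. Neither a normal nuclear counterstain nor a bright surface excludes this injury.

Treat two days as a starting point. It rests on a handful of antibodies, and findings elsewhere are mixed, so measure the response of each new target.

Using tissue from three animals, prepare sections that differ only in receiving one, two or three days of SDS. Limit staining to 18–24 hours, since long incubations conceal differences in penetration. Acquire complete stacks with unchanged settings and mask the labeled structures plane by plane. Plot the mean intensity within the mask, less the mean outside, against depth.

Prefer the condition whose curve falls to half its maximum farthest from the surface, unless that gain comes with marked dimming. Tissue that has lost epitopes captures less antibody and can appear well penetrated. Finally, verify that the full staining protocol reaches the midplane.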